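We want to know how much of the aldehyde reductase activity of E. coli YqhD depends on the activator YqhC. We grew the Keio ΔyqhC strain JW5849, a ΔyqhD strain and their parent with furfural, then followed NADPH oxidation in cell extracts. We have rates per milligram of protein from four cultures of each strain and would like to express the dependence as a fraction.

Each rate is a sum. Let B be the contribution of other enzymes, U the YqhD activity made without YqhC, and A the activity YqhC adds. The parent gives B + U + A, and ΔyqhD gives B. A strain lacking only YqhC gives B + U, so:

Dependent fraction = A / (U + A) = (parent − clean ΔyqhC) / (parent − ΔyqhD).

However, JW5849 also lacks the start of neighboring yqhD. It therefore gives B, making the fraction one even if A is zero. Replicates only repeat that error.

To obtain B + U, proceed as follows.

1. Locate the construction primers' homology arms in the parent genome. Everything between them was replaced.
2. Compare that interval with the current annotation on both strands.
3. Build a narrower deletion inside yqhC, sparing yqhD and the intergenic region, and sequence its junctions.
4. Repeat the assay, and check that plasmid-borne yqhC alone restores activity.

The derivation assumes that B is equal across strains. Test this with a double mutant, and if its rate differs from ΔyqhD, use it as the clean mutant's background.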